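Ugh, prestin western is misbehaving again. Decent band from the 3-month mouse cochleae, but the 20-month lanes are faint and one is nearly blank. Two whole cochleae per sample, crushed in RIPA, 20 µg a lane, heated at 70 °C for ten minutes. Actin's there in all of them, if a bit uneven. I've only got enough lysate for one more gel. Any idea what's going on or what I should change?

My best bet is that the old cochleae really contain less prestin. It comes from outer hair cells, which are lost with age, and a nearly blank lane at 20 months is quite plausible in C57BL/6. Actin comes from the whole cochlea, so it would barely register that loss.

I'd hold the last gel until you've worked through these, likeliest first:

- The outer hair cells may be gone. Check the strain and any DPOAE records, then stain a spare or age-matched cochlea with phalloidin and for myosin VIIa and prestin. Count from apex to base even if the DPOAEs were normal, since old mice can keep their emissions despite extensive loss in the apical half. Missing cells in proportion to the band loss would explain it, while full rows point to less prestin per cell or the prep.
- Loading or transfer may be exaggerating the difference. Stain the existing membrane with Ponceau and see whether the faint lanes are also weak around 80 to 100 kDa. If so, repeat the protein assay and adjust the loads.
- Extraction may be poorer from the old, harder bone. If you kept the pellets, extract them in 2% SDS sample buffer and run an old and a young one alongside. Plenty of prestin in the old pellet would implicate the prep.
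- Prestin can aggregate when heated, though your good young lanes make this less likely. Look for signal near the wells on a longer exposure.

For the last gel, warm all samples at 37 °C for 30 minutes in sample buffer with fresh DTT, and normalize to total protein. Include young lysate at 20, 10, 5 and 2.5 µg, so you can estimate the drop and put an upper limit on a blank lane. If you have an oncomodulin antibody, use a gradient gel and a 0.2 µm membrane and probe around 12 kDa. Both proteins falling together would support outer hair cell loss.

If the bands stay faint, report less prestin per cochlea, and next time fix one ear from each mouse for cell counts.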